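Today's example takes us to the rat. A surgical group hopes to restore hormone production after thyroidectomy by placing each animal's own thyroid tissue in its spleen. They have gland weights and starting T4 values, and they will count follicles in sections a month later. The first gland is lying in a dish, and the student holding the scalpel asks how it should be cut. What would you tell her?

Many of you will say to mince it finely so that oxygen reaches every cell. In the mouse spleen, that instinct can cost you the graft. Thyroid pieces of 0.2 mm fade away, while those of 0.5–0.7 mm keep their follicles. Blood flow is back in about two days, and the likely explanation is that tissue tolerates this wait better than it tolerates the blade.

For a mouse, then, you go as large as is safe, about 0.7 mm through a 20G needle. Yes, the bore is only about 0.6 mm, but soft tissue yields.

For a rat, she must find the limit herself, especially since labs disagree even about mice. She could try 0.2, 0.5, and 0.7 mm, plus the largest size she can deliver without bleeding. Every rat gets the same tissue mass, ideally through the same gauge. At four weeks, she counts follicles at 50–75 µm intervals, checks for colloid and dead centers, and measures T4. She then adopts the safe size that leaves the most functioning tissue.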